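Finding that slow brain waves flip polarity unusually deep in a young rat, you might blame electrode placement. But the expected depth comes from adults. In pups, middle-layer currents are immature, so a deeper source dominates.

Likewise, plentiful gene edits far from a DNA cut look suspicious by other organisms' standards. They are normal in the malaria parasite Plasmodium knowlesi, probably because cut cells must use the supplied template or die. Both surprises arise from imported expectations.

**Exercise.**

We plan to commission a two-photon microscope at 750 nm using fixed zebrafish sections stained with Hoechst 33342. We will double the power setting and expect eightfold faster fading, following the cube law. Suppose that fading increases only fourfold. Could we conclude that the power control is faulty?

**Solution.** The test relies on a standard set by other subjects, and such standards make real differences resemble errors. Here the cube law is the adult depth, and Hoechst is the pup. We could condemn a working instrument.

Cubic bleaching is not a safe default for DNA stains. Hoechst 33342 has been reported to follow a square law, which gives exactly fourfold. Limited evidence puts fixed, mounted DAPI near 590 nm above 1 but no higher than 2, for unknown reasons. Neither value is guaranteed here. Check the control with a power meter at the specimen, then record initial fading on fresh fields at three or more powers, and fit log rate against log power.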